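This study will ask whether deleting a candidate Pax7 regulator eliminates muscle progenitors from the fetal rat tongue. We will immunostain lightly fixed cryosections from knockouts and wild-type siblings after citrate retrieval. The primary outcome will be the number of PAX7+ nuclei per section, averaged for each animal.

Well-stained siblings cannot guarantee detection in knockouts. In E14.5 Six1/2/4/5 knockout mice, limited observations indicate that cold acetone uncovers PAX7+ cells missed by citrate. Whether this carries over to our rats is unknown, so we will check before counting.

After identical dissection and fixation, adjacent sections will receive citrate, acetone (−20°C, 10 minutes, then air-dried for 10 minutes), or both, alongside no-primary controls. If either acetone condition adds specific nuclei, we will use it for both genotypes. Otherwise, citrate stays. We will report elimination only if a separate progenitor marker confirms it.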